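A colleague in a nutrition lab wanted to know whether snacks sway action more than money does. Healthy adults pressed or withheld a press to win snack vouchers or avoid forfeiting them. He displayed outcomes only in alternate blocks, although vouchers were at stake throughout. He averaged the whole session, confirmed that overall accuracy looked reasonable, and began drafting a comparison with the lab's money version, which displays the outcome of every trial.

This comparison could credit snacks with an effect of missing feedback. When outcomes are withheld, people tend to cut their pressing mainly for cues that threaten loss. Measured Pavlovian bias can grow by something like two-fifths, and his accuracy check would miss it because overall performance may actually get better.

He should rescore the two block types separately, taking bias as (go-to-win − go-to-avoid) + (nogo-to-avoid − nogo-to-win) in percent correct. Only the feedback blocks belong in the comparison with money, ideally at similar stages of practice.

He should anticipate a higher score in the remaining blocks, but the evidence is slim and may not carry over to food rewards. To find out, he can fit accuracy ~ action × valence × block type × centered block number, including a participant random slope for the interaction of the first three if possible.

The draft also needs all four conditions shown under each block type. Even a clear increase would leave its cause unsettled, since participants might feel less control or merely become reluctant to press.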